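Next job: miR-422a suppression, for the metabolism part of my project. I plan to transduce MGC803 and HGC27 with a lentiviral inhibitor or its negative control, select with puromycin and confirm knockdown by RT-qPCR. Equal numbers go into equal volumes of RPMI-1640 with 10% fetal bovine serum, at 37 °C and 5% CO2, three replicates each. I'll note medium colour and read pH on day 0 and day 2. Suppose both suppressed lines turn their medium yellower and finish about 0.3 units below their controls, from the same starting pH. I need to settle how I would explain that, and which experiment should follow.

Phenol red yellows as pH falls, so colour and pH are one observation. At fixed CO2, a gap of 0.3 units means roughly half as much bicarbonate remains, which in RPMI implies several millimolar of extra acid. Respiratory CO2 escapes to the incubator, so lactate is the likeliest source. The controls share the virus, selection and medium, and agreement between two lines supports an effect of the inhibitor.

Could there simply be more cells? Seeding is equal, but two days allows roughly two doublings, and faster growth would push pH the same way. A modest growth advantage would probably explain only part of this gap, and counting cells in the next experiment will show how much.

My working explanation is that miR-422a suppression increases acid output, most likely by shifting glucose metabolism towards lactate. Next I will measure lactate production and glucose consumption over a few hours in fresh medium, normalised to viable cell number, expecting both to be higher in the suppressed lines.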